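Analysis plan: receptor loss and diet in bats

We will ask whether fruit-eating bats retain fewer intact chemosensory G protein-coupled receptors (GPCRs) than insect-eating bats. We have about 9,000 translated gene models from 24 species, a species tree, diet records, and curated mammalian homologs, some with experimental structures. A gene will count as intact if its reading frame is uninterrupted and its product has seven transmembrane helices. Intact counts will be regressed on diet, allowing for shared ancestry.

Members of a protein family share sequence features, so they also share prediction errors. A tool that misses one helix in an expanded subfamily could manufacture an association between gene loss and diet. Strong general benchmark scores, profiles and a well-known fold offer little protection, and a reputable tool can miscount around half a family. We will therefore establish the counts before fitting the regression.

1. We will confirm family membership and use curated annotations to estimate the share expected to have seven helices.
2. We will remove transit and signal peptides, constraining the new N-terminus to be non-cytosolic wherever a signal peptide was removed.
3. Most importantly, we will run several predictors with different algorithms and score each, in our own pipeline, on well-characterized members of every large subfamily.
4. We will transfer experimental topology from homologs with over 40% identity, provided the alignment covers over 80% of the query and all helices.
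5. At each residue, a label's support will be the summed weight of sources giving that label divided by the total weight. Predictors will be weighted by per-protein accuracy, from 0 to 1, and experimental evidence by about 20. These supports will constrain a topology hidden Markov model.
6. Reliability will be the mean posterior probability of the labels along the best path. We will start with a cutoff of 0.85 and recalibrate it on our reference receptors.
7. We will inspect counts other than seven, split votes and low reliabilities before classifying any gene as lost.

The evidence behind this approach is limited to helix counts from older tools, and the consensus lacks a blind test on this family. Laboratories also disagree about which predictors work, so the problem may not affect our data. We will check by repeating the diet regression with each predictor's counts and reporting whether the conclusion differs from that of the consensus.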